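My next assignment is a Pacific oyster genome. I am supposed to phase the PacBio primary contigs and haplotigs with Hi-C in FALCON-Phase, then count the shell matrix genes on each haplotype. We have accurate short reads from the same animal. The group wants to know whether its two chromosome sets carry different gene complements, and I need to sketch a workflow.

The usual route would be to phase with defaults and count genes in the two pseudohaplotypes, but that could mislead me twice. Placement discards unaligned contig ends, potentially with genes in them. Pseudohaplotype output then fills gaps with primary sequence, so a hemizygous region can look homozygous.

Losses of tens of megabases are possible in cassava, though that rests on a lone assembly and I can't assume oysters behave alike. So I'll measure it. I'll run Merqury with the short reads on the input and on unzip-style output, pooling primaries and haplotigs and listing unplaced haplotigs apart. Falling length and completeness, with a growing heterozygous peak of missing k-mers, would mean real loss.

If unique k-mers go with the trimmed ends, I'll change coords2hp.py to retain full haplotigs and verify recovery. Otherwise the defaults stay. I'll then count genes only where haplotigs provide a comparison, require spanning reads for anything in a rescued end, and accept a deletion only with read support, such as roughly half depth on the copy that retains the gene.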